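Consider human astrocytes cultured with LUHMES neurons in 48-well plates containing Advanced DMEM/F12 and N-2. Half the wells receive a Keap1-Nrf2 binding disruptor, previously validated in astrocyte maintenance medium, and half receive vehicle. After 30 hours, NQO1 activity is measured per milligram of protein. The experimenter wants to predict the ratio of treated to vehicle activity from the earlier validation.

Let maintenance activity be V, and suppose the drug raises it to a fixed ceiling C. Induction is C/V. A medium multiplying baseline by B gives F = C/(BV). Advanced DMEM/F12 can bring BV near C, so expect F near 1, regardless of replication.

Restoring F requires lowering B, which stays high without neurons, cAMP or GDNF. Therefore change the base, trying Neurobasal/B-27 first. Measure vehicle and treated astrocytes in each medium, including maintenance, seeking B near 1 with F preserved. The ceiling model is approximate, so confirm induction in co-culture.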